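Can more food give you fewer bacteria? With a bifidobacterium living on a milk oligosaccharide, it can. Final density climbs with sugar and then declines, for no known reason, so a standard rich screen may rank a good grower as mediocre, with beautifully tight replicates. A result at one high setting, however repeatable, doesn't reveal a system's best.

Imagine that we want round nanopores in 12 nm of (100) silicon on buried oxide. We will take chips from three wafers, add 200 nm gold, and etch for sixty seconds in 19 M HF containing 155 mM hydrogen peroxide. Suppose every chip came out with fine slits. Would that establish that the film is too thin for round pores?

Notice that we would have varied the specimen and never the supply of reactant. If that supply is past its optimum, every specimen underperforms together. The film is our bacterial strain, peroxide is its sugar, and we would be condemning usable wafers.

The resemblance stops at that pattern. What happens in silicon of 12–18 nm is that gold cuts laterally at this peroxide level, even with HF in the excess that gives straight pores in bulk. Probably the buried oxide leaves a well-supplied etch nowhere else to go.

Before judging the film, bring the peroxide down to roughly 20 mM, since merely halving it is unreliable. Keep the HF concentrated by mixing water, 49% HF and 30% peroxide at 160:320:1. Repeat the minute's etch with full HF precautions, and judge roundness by whether the oxide undercuts are circles.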